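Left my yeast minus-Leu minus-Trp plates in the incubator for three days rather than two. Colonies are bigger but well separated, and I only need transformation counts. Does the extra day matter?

No, the extra day is fine. Two to three days at 30°C is normal for yeast transformations, and double selection often needs the third. Since the colonies are well separated, go ahead and count them.

Use the same size cutoff on every plate, ignoring any pinprick background that also appears on your no-DNA control, if you ran one. Plates with roughly 30 to 300 colonies give the most reliable numbers. For efficiency, divide the count by the micrograms of DNA used and by the fraction of the transformation plated.

Note the incubation time, because slow starters can make a three-day count slightly higher than a two-day one. If you can't count today, photograph the plates, wrap them and keep them at 4°C.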